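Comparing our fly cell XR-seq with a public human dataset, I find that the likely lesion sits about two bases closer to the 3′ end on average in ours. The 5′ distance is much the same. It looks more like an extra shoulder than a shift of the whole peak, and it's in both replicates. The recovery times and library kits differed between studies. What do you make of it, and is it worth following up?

It's worth a day of reanalysis, but my first bet is a difference in processing or library preparation rather than species. A shoulder suggests a subpopulation with shorter 3′ arms, and agreement between replicates doesn't exclude a bias they share. If it moves the mean by two bases, those fragments must be more than two bases shorter, so they should be easy to isolate.

Check for mispriming first. Fragments lacking a 3′ adapter can amplify, notably with KAPA HiFi, if insert bases match the adapter's start. Trimming then removes those bases, shortening only the 3′ arm. For each dataset and read length, count how often the next three genomic bases on the read's strand match that adapter's first three (often TGG). An excess over chance, strongest in short reads, suggests mispriming. If present, discard matching reads at all lengths, since their true ends are unknown, and see whether the shoulder shrinks.

For a fair comparison, run both raw datasets through one pipeline, with adapter removal only, identical length limits and no soft clipping. Check each kit for random bases or added tails, and whether the human study discarded short reads. Make sure the lesion and antibody match too. Then plot 5′ distance against 3′ distance for reads with only one plausible lesion site. A real shortened population should have normal 5′ arms and correspondingly shorter lengths. If the shoulder vanishes, suspect processing or lesion misassignment, particularly in pyrimidine runs if this is UV damage.

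If it survives both checks, the candidates are differential recovery of short fragments, 3′ nibbling after excision, and altered incision, in that order. Strong dependence on the terminal base points towards ligation bias, while a sharp lower length cutoff in the human data suggests size selection. A ladder of progressively shorter ends favours nibbling, whereas a discrete second position favours an alternative cut. Compare the immunoprecipitations as well, since TFIIH or XPG pulldown enriches for primary products, while lesion antibodies alone also capture released, partly degraded ones.

The deciding experiment is then to process fly and human cells side by side with the same pulldown, kit, polymerase and generous gel cut. I'd use about 10 minutes and one hour of recovery, in duplicate, and spike in synthetic oligos of 20 to 32 nt with varied ends. A shoulder that grows with time suggests degradation, and one appearing in both species implicates the protocol. If it is fly-specific, already present early and lacks adapter-like flanks, altered 3′ incision by XPG becomes a good hypothesis to pursue.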